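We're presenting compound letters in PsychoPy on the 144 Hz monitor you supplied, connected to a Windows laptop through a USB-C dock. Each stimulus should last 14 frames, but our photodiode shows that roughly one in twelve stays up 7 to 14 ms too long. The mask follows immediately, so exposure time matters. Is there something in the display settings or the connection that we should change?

The dock is my first suspect. At 144 Hz, your overruns equal one or two dropped frames, and docks, especially DisplayLink models, can disrupt timing. Connect directly by USB-C to DisplayPort, or HDMI if it supports 144 Hz.

Next, make the monitor the only active display, confirm 144 Hz in Windows and disable variable refresh. Run PsychoPy full screen with vertical sync, on mains power, with other applications closed.

If overruns persist, check the script. Create both letters and mask before the trial, since loading the mask late prolongs the stimulus, and count 14 flips rather than using a timer.

Run 200 photodiode trials after each change, expecting about 97 ms. Set win.recordFrameIntervals = True to flag remaining overruns for exclusion, and switch to a desktop if they stay frequent.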